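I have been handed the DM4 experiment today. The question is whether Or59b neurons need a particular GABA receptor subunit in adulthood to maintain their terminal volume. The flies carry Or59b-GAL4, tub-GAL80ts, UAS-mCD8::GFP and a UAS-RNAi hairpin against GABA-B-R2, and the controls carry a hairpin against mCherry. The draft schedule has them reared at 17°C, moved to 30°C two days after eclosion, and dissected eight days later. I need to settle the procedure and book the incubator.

The standard approach is a week or so at 30°C to release GAL80ts fully, and its weakness is that strong expression of a harmful effector can alter the anatomy being measured. That matters with tetanus toxin light chain, which can injure olfactory axons, particularly in young adults. For that effector I would wait about eight days at 17°C and induce for only about four at 27.5°C.

These flies, though, express a hairpin and GFP. There is no toxin in either genotype, so that precaution does not apply. Eight days at 30°C is a workable RNAi schedule, and cutting it back could leave enough receptor to give me a false negative. I will keep the draft.

1. I will raise both crosses at 17°C to keep the hairpins repressed during development, and collect adults matched for age and sex.
2. Two days after eclosion, I will move both genotypes into the same 30°C incubator, so that any effect of warmth is shared.
3. I will leave them for the full eight days to allow existing protein to turn over, changing the food every couple of days.
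4. I will check that the hairpin reduces its target under these conditions, since unchanged volume would mean little without knockdown.
5. I will dissect and stain the groups together, image them with identical settings, and have the files coded.
6. I will look over the axons and segment DM4 blind, averaging the two sides so that each fly contributes one value.
7. I will compare raw volumes and report the difference with a confidence interval. Dividing each genotype by its own median would remove the very difference I am testing.

If there is an effect, I will repeat with an independent hairpin to check specificity. I can book the incubator for eight days at 30°C as proposed.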